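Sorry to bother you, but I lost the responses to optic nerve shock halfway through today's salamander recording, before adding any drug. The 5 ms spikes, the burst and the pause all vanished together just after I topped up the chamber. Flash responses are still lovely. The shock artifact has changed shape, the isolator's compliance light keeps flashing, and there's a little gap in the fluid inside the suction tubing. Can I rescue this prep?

Yes, very probably. The air gap has almost certainly broken the current path in your suction electrode, which explains the compliance light and the altered artifact. Those flash responses say the retina is healthy.

Switch off the isolator output, and return the current to its original setting if you turned it up. With the tip submerged, apply gentle suction until there is unbroken Ringer from the nerve to the internal wire. If the bubble won't move, ease the nerve out with slight positive pressure, flush the electrode well away from the tissue, and draw the stump back in. Work under dim red or infrared light if you need to preserve adaptation.

Check that the return wire is still submerged, then test from a low current upward. The light should stop flashing, and the 5 ms spikes should return near their old threshold, along with the burst and pause.

If it still flashes, check the leads and tubing joints, or swap electrodes. If the light clears but the spikes stay absent, the nerve has probably slipped, so reseat it or use a snugger tip.

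Record a fresh ten-minute baseline before adding any drug, because reseating changes the effective stimulus. Next time, top up slowly down the far wall of the chamber.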